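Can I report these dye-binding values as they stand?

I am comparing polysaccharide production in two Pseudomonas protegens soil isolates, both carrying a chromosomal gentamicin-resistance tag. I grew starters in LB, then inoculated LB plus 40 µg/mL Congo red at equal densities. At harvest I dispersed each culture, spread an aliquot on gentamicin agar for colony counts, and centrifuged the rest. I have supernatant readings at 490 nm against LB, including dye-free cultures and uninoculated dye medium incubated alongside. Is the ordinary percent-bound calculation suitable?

Yes, the ordinary calculation suits your data.

The time to worry is when gentamicin is in the liquid with the Congo red, typically because someone is maintaining a plasmid throughout the assay. The antibiotic can precipitate the dye, and after centrifugation that loss looks just like binding. In your experiment, gentamicin was only in the counting plates. The aliquot you spread never returned to the tube, so the liquid you measured never met the antibiotic. Carrying a resistance gene does not put any drug into the broth, either.

For each replicate, subtract the reading of that isolate's dye-free culture from the sample reading. This removes the contribution of any secreted pigment. Divide by the reading of the uninoculated dye medium, subtract the result from one, and multiply by 100. That is your percent bound.

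If the isolates grew to different extents, normalize to biomass. Then report the values with their spread across independent cultures, as an estimate of polysaccharide production. Your gentamicin plates call for no repeat or extra correction.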